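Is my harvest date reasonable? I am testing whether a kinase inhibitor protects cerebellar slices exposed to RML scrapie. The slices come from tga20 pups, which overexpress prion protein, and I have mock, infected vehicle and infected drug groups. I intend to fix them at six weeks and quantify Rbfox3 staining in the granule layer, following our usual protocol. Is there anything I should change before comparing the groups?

Keep your six-week harvest, since it suits the genotype you are using. Much longer schedules become necessary with wild-type slices, where RML follows roughly the ordinary mouse's timetable and neuron loss appears months after exposure, well after prion load plateaus. Those experiments need comparisons around days 140–168. Your tga20 tissue overexpresses prion protein and degenerates much sooner, so that reason for waiting does not apply. Fix as planned, confirm as usual that infected vehicle slices have lost Rbfox3 area against age-matched mocks, and then measure how much the inhibitor preserves.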